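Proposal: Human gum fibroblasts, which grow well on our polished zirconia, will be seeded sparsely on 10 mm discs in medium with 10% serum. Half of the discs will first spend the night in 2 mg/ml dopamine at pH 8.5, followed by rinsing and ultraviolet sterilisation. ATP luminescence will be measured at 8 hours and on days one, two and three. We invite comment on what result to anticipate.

Review: Note that the starting material is already hospitable. An adhesion treatment has most to offer where cells would otherwise be lost. Where few are lost, later totals depend mainly on the division rate, and better grip is no guarantee of faster division. It can even accompany the opposite.

Bare zirconia leaves your coating few cells to rescue, so I suspect that the coated discs will lead at 8 hours and trail by day three. The first reading alone would oversell them, while the last might get them rejected as toxic.

On other supportive surfaces, a substantial layer of plain polydopamine can produce just this reversal. Cells in contact with it keep multiplying, but more slowly, with similar activity per cell. Serum does not prevent it. The mechanism is unknown and the finding is not consistent between laboratories, so neither its presence nor its size on zirconia can be assumed.

Run a pilot and plot the coated-to-bare ratio at every time point. Add parallel discs for DNA content, and give an EdU pulse at 48 hours. If the suspicion is right, the ratio should cross below one, ATP per cell should hold steady, and fewer nuclei should label on the coating.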